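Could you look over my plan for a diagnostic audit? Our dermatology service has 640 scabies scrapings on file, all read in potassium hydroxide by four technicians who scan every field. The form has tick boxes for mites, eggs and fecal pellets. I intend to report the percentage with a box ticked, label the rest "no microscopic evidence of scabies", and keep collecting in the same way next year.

Start by asking each technician what they did with pieces of mites and empty shells. Cutting and hatching often leave only these, and your form gives them no place, however complete the scan. If they were reliably ticked as mites or eggs, your count stands.

Otherwise, reread any retained slides. Where you cannot, report the percentage "with mites, eggs or fecal pellets recorded" as a lower bound. Say that the rest had none of those three recorded and that fragments were not recorded separately. Drop your proposed label.

For next year, train everyone on reference images and add two boxes. One is for mite fragments, meaning lone legs or body pieces with or without mouthparts. The other is for eggshell fragments, meaning split shells, single halves, slivers or scraps. Photograph slivers and scraps for a second opinion.

Then calculate positive slides over slides examined, both with and without the new boxes. The old form could miss as much as a third of positives, but evidence for that size is thin, so never use it to scale up past counts.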